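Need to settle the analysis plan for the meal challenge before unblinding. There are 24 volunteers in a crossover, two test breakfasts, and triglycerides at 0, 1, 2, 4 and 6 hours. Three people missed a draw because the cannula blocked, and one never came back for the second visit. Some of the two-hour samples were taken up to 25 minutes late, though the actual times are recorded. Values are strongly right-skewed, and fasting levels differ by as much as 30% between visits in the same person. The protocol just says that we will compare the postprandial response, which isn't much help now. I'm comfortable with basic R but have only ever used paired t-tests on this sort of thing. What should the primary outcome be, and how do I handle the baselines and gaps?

I'd make the primary outcome the total triglyceride AUC from 0 to 6 hours, log transformed and adjusted for that visit's fasting value. Incremental AUC makes a useful secondary outcome, but it inherits the noise in a single fasting sample and can be negative, which prevents logging.

Calculate trapezoidal AUCs from the raw concentrations at the actual sampling times, which deals with the late draws. Then, with one row per visit and lmerTest loaded, fit:

lmer(log(auc) ~ meal + period + log(fasting) + mean_log_fasting + (1 | id), data = d)

This is essentially your paired t-test with adjustments. Make meal, period and id factors. The mean_log_fasting term is each person's average log baseline across visits, and it stops differences between people from distorting the correction within a person. Exponentiate the meal coefficient and its confidence limits to get a ratio, so 0.85 means a 15% lower AUC.

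I'd fix these rules for the gaps:

- If a 1 or 2 hour sample is missing, run the trapezoid between its neighbours.
- If the 4 hour sample is missing, do the same but flag it, because you may have cut off the peak.
- If the fasting or 6 hour sample is missing, treat that visit's AUC as missing rather than extrapolating.
- Keep the person who attended once. The model accepts them, although they add very little.

As a sensitivity analysis, run a paired t-test on log AUC in people with complete data. If several visits lose an end sample, choose instead a mixed model of the individual log concentrations, with meal, categorical time, their interaction, period and baseline, plus random effects for person and visit within person. Peak concentration can be another secondary outcome. Skip testing for carryover, since that test is unreliable in this design.

Run the script with dummy meal labels, check the residuals, and have the plan dated and signed before unblinding, noting that it clarifies the protocol.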